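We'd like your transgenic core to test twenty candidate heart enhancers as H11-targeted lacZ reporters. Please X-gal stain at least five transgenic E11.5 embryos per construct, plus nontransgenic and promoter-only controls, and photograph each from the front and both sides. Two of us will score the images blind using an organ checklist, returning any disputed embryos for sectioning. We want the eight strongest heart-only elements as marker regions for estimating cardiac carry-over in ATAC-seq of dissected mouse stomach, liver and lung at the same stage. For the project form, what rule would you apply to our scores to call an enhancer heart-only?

The eight elements will be used to attribute ATAC reads in stomach, liver and lung to stray heart cells. Those three organs are therefore where a false negative score matters most. Staining in a limb would do little harm to that estimate, whereas unnoticed activity in the lung would make native signal look like contamination.

Would the photographs reveal it? At E11.5 the heart is prominent, but the lung buds lie behind it, and the stomach is largely obscured by liver, body wall and limbs. A strongly blue heart could hide weaker staining nearby, and substrate reaches deep tissue less readily. This is a plausible overlap, since heart and foregut derivatives share regulators such as GATA4 and GATA6.

Do the controls catch that? Nontransgenic and promoter-only embryos reveal background, while H11 targeting and five embryos address position effects and reproducibility. None makes a hidden organ visible. Both scorers could confidently agree on heart-only, and because only disputes trigger sectioning, that embryo would never be examined internally. No threshold on those scores can fix this.

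Would clean sections be enough? They would support heart-only activity, but an enhancer can be accessible in a tissue where it drives no transcription. Since carry-over is probably a small fraction of each sample, even modest native accessibility could overwhelm it. Your bulk dissections cannot settle that, as they contain the contamination in question.

On the form, I would define heart-only as heart staining in at least four of five transgenic embryos, no reproducible staining elsewhere above controls, and no stomach, liver or lung staining on sections. Use the photographs to rank candidates, then section three heart-positive embryos per shortlisted element regardless of scorer agreement, exposing the viscera before staining so that negatives are credible. Replace any element that stains those organs with the next candidate.

Before adopting the final eight as markers, check their accessibility in stage-matched single-cell ATAC data, where resident cells can be separated from cardiac ones. Keep those closed in the resident cells and drop the rest, even if fewer than eight remain.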